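A marker judged exclusive after a narrow survey may also appear on things that the survey missed.

Blood analysts discard cells bearing CD45 as white cells. Some circulating tumour cells carry it too, probably picked up from white-cell vesicles, so real tumour cells are thrown out under the wrong name.

Fly researchers activate neurons with supposedly brain-specific genetic drivers. A driver can also reach the nerve cord, which probably explains one apparent rebound after induced sleep. The brain gets credit for another tissue's work.

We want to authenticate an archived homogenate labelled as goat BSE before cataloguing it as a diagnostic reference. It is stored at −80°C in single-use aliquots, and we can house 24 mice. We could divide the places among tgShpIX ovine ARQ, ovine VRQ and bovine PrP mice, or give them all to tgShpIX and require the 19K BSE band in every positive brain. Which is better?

The second design lets one sign decide identity, although its meaning can change with the setting. The parts match in logic, though not in mechanism.

| Case | Sign | Assigned to | Also found in |
|---|---|---|---|
| Blood | CD45 | White cells | Tumour cells |
| Fly | Driver activity | Brain | Nerve cord |
| Archive | 21K band | Scrapie | BSE in some hosts |

That design would probably reject an authentic stock. Reference goat BSE gives 21K in a minority of tgShpIX brains, even though tg501 mice, with the same protein sequence, give uniform 19K.

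Choose the three lines, with BSE and scrapie references for each. Calculate efficiency as the fraction positive multiplied by a score that falls as survival lengthens. Accept the stock as BSE-like if VRQ ranks below both other lines and individual blots agree, allowing for a few 21K brains in tgShpIX.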